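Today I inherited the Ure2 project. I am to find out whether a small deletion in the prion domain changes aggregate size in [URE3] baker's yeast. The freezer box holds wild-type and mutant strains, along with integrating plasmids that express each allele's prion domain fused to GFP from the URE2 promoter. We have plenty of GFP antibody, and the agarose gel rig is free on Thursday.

Most people would integrate those plasmids and blot for GFP. But a tagged prion-domain fragment can erase a size difference, even with one copy, the native promoter and a matching mutation. That is known for one Sup35 deletion, so Ure2 needs its own check. I will first compare the fragment-free strains on semi-denaturing gels, using Ure2 antibody at matched protein levels. If I need a tag, I will try matching full-length Ure2, keeping it only if it reproduces the direction and rough size of the untagged result on the same gel.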